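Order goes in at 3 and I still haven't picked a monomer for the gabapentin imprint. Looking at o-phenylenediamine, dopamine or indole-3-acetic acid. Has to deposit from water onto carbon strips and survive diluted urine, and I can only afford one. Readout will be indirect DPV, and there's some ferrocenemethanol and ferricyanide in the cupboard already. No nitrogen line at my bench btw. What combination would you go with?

Order o-phenylenediamine and use your ferricyanide. The monomer forms a thin, adherent film from water and can be deposited without nitrogen. Dopamine oxidises in air at neutral to alkaline pH, making thickness harder to control, and indole-3-acetic acid is less established. Ferricyanide is the better first probe because binding only shows if the extracted film still hinders the probe, and a very thin film may barely hinder ferrocenemethanol.

I'd start with these conditions:

- Make fresh 5 mM monomer with 5 mM gabapentin in 0.1 M acetate at pH 5.2. Keep it dark, and weigh the monomer in a hood because it's toxic and sensitising.
- Run 10 to 15 cycles from 0 to +0.8 V at 50 mV/s. The oxidation peak should shrink as the film grows.
- Extract in 1:1 ethanol and water for five minutes at a time until the probe signal levels off, still clearly below a bare strip's. Test a spare strip first, since solvents can attack the ink.
- Incubate for 15 minutes in urine diluted tenfold with buffer, rinse, and run DPV in 5 mM ferricyanide with 0.1 M KCl. Reading in clean solution limits urate and ascorbate interference.

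If ferricyanide barely gets through after extraction, use fewer cycles, then try 1 mM ferrocenemethanol, which is neutral and less affected by film charge, and check that gabapentin lowers its peak. Make nonimprinted strips alongside and calibrate in spiked blank urine, because fouling also lowers the peak.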